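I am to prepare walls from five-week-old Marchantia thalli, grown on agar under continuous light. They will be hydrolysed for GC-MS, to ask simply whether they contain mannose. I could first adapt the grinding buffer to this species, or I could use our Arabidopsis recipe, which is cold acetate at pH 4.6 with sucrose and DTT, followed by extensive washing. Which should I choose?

I would be breaking cells at a pH that leaves their antioxidant cover mostly inactive. Oxidation products can then build up and bond to nearby proteins. This probably explains why mature Marchantia darkens despite DTT, and for wall proteomics I would add TCEP, which reduces in acid, before blending.

But for that damage to mislead me, it has to reach what I am measuring. My walls may well turn brown. Even so, phenolics stuck to protein will neither create mannose nor strip it from the polysaccharides, and I need no exact yield.

I'll use the Arabidopsis recipe, wash and hydrolyse as usual, and compare retention time and spectrum with a mannose standard.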